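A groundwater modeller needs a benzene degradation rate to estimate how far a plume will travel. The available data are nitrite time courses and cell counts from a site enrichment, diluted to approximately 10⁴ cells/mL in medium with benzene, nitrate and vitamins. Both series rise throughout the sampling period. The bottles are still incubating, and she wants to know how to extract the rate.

Nitrite records electrons from every donor, so:

Nitrite accumulated = benzene-driven production + other production − further reduction.

Benzene supplies 30 electrons and forming nitrite takes two, so dividing by 15 requires both remaining terms to vanish. After heavy dilution, however, other production, apparently fuelled by vitamins, can explain the entire early rise. Degradation tends to accompany the later slowdown, so her present benzene rate may be zero. She should measure benzene by gas chromatography, correct for uninoculated losses, and fit each bottle's decline, reporting its lag separately. Benzene-free controls test for other production.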